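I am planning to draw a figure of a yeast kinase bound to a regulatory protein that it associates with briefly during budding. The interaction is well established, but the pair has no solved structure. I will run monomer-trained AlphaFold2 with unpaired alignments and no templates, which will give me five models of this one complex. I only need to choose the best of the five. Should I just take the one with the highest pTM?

Take the highest pTM. Confidence becomes a weaker guide when models of many different transient heterodimers are pooled and you must decide which ones to keep. There, relaxing the models under constraints and filtering by Rosetta cross-interface binding energy separates near-native from incorrect poses better. Labs differ on that result, so anyone running such a screen should check it on similar solved complexes.

Your five candidates all represent the same two proteins, and you are only ranking them against one another. pTM is good at this. Whenever a near-native model is among the five, the top pick is nearly always near-native too. You therefore have no need for a rescoring stage.

Make sure that your run reports pTM, and sort on that value, since some pipelines order their output by mean pLDDT. The winner is the best candidate from this run, so describe it in the legend as a predicted structure and give its score. Draw the figure from the model that pTM puts first.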